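Dynamic nuclear polarization is meant to strengthen magnetic resonance signals using a dissolved radical. With intact fungal mycelium, even prolonged soaking can yield nothing, probably because the radical cannot approach the dense wall polymers. Grinding them together helps.

Cysteine modification tests how altering one site affects a transporter. If that site faces the cytoplasm, even plentiful reagent may inhibit binding only weakly until detergent opens the membrane. In both methods, abundance outside guarantees nothing at the target.

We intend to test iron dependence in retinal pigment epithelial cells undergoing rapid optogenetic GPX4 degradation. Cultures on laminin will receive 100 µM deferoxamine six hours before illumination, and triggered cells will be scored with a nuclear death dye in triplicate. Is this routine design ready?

The design trusts soaking to overcome a barrier, and an agent that never arrives makes its target seem unimportant.

- **Agents:** radical, cysteine reagent, deferoxamine.
- **Obstacles:** packed wall, membrane, membrane.
- **What is underestimated:** attainable signal, inhibition, iron dependence.

Deferoxamine can halt spread between HeLa cells yet leave triggered cells unprotected after hours, probably because it enters poorly. This isn't found in every laboratory, so in retinal cells it needs testing.

Grinding and detergent would kill the cells, so obtain access with a permeable chelator. Before running, add wells with 100 µM 2,2′-bipyridyl, present from roughly 30–60 minutes before light, plus 0.1% DMSO and light-free bipyridyl controls. Rescue of triggered cells there would support iron dependence, whatever deferoxamine does.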